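Spinning broken yeast cells in a centrifuge is meant to reveal which proteins gather into granules under stress. Yet after mild heat, a protein that visibly clusters inside cells can be missing from the pellet while standard markers remain. It probably slips away when the cells are opened.

Photosynthesis researchers meet a similar difficulty when they strip part of an enzyme from cyanobacterial membranes to make them work faster. The treatment also removes loosely attached light-gathering antennae, hiding much of the benefit in dim light. Each method appears to cost the sample something that nobody meant to take.

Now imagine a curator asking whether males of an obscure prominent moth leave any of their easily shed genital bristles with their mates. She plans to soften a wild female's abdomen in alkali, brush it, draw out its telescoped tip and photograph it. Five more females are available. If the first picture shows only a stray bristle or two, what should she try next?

She too is seeking the component least likely to withstand her method. The bristles resemble the straying protein and antennae, although here a push would dislodge them. Five more identical dissections might simply repeat an underestimate. And while a biochemist can replace antennae, she cannot restore an arrangement that she never saw.

In another moth family, Mimallonidae, drawing out the tip can expel most of the apparently male-derived bristles held in a female's pouches. That evidence is slight, and her species may differ, so she should check. She should photograph the next tip from above and below while it is still withdrawn, before brushing or rinsing it out. Then she should extend it slowly, bottle anything released from each side, take matching photographs, and compare the saved bristles with the male's in length, thickness and shape.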